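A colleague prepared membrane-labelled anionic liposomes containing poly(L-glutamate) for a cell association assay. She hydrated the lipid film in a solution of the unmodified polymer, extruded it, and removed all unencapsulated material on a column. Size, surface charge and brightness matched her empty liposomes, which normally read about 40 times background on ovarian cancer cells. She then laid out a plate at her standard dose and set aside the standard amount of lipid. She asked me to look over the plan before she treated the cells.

Her plan is sound. The thing to check with this polymer is where it sits and how it is held there.

Trouble arises when long poly(L-glutamate) chains are densely anchored by one end to the outer surface. They probably form a hydrated brush that obstructs the binding bare liposomes already have. One should then expect roughly a tenth of the association, even at similar charge, and provisionally allow ten times the lipid. Adsorbing the polymer over poly(L-arginine) instead raises association about tenfold. Both estimates rest on a single ovarian cancer line, and some grafts are helpful, as anchored hyaluronan can be in CD44-rich liver cancer cells. Each surface coating therefore needs its own comparison with bare particles.

In her preparation, the polymer has no anchor and is enclosed in the aqueous interior. The outside material has been removed, so the cells meet an ordinary anionic membrane. There is no reason to order extra lipid or add a high-dose series. She can proceed as follows.

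1. Treat cells with loaded or empty liposomes at the standard dose, and keep untreated wells to measure autofluorescence.
2. Incubate all wells for the usual time, wash them identically, and make the routine viability check.
3. Read the plate at one detector setting and subtract the untreated value from both groups.
4. Divide the loaded result by the empty result. Since dose and brightness match, neither needs a further correction.
5. Report the ratio as relative association, because the reading includes both surface-bound and internalized liposomes.

A signal near her usual level is a reasonable expectation, and the lipid she has reserved is enough.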